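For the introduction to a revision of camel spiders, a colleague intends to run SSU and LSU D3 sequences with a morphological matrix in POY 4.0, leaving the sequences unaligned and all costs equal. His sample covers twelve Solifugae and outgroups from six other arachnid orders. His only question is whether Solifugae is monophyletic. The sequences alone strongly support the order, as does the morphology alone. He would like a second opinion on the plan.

Combined direct optimization calls for care when the conclusion depends on how molecules and morphology interact. With length-variable arachnid rRNA, a different morphological matrix can produce a different implied alignment, and a clade uniting several orders can be present with one matrix and absent with the next. Someone seeking the sister group of camel spiders should therefore fix the structurally aligned sites and optimize only the ambiguous regions.

Here, however, the sole claim concerns one order that each kind of evidence strongly supports on its own. The sequences recover it with no morphology in the search, and the morphology recovers it with no alignment involved. The answer does not hinge on how the two are put together, so building structural alignments would add work without affecting it.

He can run the search as proposed, give the Bremer support for Solifugae, and mention the agreement between the separate analyses. The branching among the outgroup orders is no part of his claim. The plan should go ahead as written.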